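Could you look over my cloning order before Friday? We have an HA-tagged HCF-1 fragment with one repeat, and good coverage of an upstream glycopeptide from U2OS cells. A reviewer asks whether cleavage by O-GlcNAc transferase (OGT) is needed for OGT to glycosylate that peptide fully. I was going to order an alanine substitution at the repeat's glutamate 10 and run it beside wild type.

Your alanine mutant leaves OGT's docking threonines in place. It binds cofactor-loaded OGT more tightly and probably traps it, so glycosylation can fall even if cleavage is irrelevant.

Keep glutamate 10 and order alanines at repeat threonines 17, 19, 21 and 22 instead. Order a repeat deletion as confirmation. Check that neither is cut, then compare their glycoform distributions with wild-type precursor and product across replicates. If all agree, tell the reviewer that cleavage has little effect. If both mutants shift, either lost cleavage or lost recruitment could explain it.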